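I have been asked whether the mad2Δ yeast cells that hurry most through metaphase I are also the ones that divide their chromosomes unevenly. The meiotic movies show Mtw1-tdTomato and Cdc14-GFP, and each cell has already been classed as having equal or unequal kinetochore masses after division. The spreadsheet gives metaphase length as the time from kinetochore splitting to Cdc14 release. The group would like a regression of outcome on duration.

My regression is only meaningful if that column measures metaphase. Without Mad2, Cdc14 frequently escapes the nucleolus before the kinetochores have even split, so my apparently fastest cells might simply be early releasers. Deleting negative durations would make things worse by discarding the affected cells.

I need movies with Rec8-GFP replacing Cdc14-GFP, because bulk cohesin loss still accompanies anaphase I in this mutant. Duration and outcome must come from the same cells, so an average correction will not rescue the spreadsheet.

I will end metaphase at the first abrupt, lasting drop in Rec8, ignoring the pericentromeric remnant. Pilot movies of mutant and wild type will let me match that drop to poleward separation and settle on one threshold. My predictor then becomes Rec8 loss time minus splitting time.

I also want the time from kinetochore reclustering to splitting as a separate predictor. That stage runs longer in mad2Δ, and a total would blur it with the shortened metaphase. Before blaming any association on checkpoint loss, I will look for it in mad3Δ too.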